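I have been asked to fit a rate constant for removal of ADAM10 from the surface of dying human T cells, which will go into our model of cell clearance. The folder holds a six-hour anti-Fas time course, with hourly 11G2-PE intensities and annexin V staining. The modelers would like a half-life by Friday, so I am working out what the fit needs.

My first thought is an exponential fit, but what would be decaying? As these cells expose phosphatidylserine, the 11G2 epitope probably gets drawn too near the membrane for binding. Staining can almost vanish even while ADAM10 cuts more substrate, so my half-life might merely time the lipid change.

I need to repeat the series with an antibody to another extracellular epitope, checked against knockout cells and surface biotinylation. I will fit its background-subtracted signal on intact cells, if it declines at all. For Friday, I can report only 11G2 epitope accessibility.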